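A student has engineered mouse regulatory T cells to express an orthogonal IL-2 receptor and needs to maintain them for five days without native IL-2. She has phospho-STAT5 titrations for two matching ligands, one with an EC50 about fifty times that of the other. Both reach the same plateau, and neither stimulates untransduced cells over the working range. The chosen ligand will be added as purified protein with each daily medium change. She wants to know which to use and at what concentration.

A hasty choice of the weaker ligand would spend about fifty times more protein for the same signal. The right choice follows from how the titration curves arise.

Ligand in the medium binds receptors at the cell surface, and the response rises with concentration until it saturates. For a curve with a Hill slope near one, the fraction of the maximal response above baseline is

f = C / (C + EC50),

where C is the ligand concentration. Rearranging gives

C = EC50 × f / (1 − f).

Reaching 90 percent of the maximum therefore takes nine times the EC50. With equal plateaus and similar slopes, the required doses stand in the same ratio as the EC50 values.

This reasoning can fail when a cell continuously makes a cytokine fused to its own receptor. There, a weak variant can outperform a potent one, possibly because tight binding soon after synthesis removes the receptor. Such fusions call for a joint screen of affinities and linkers. Her ligand, however, comes from the medium. The receptors are made without an attached ligand and meet it just as they did in the titration, so the soluble ranking applies.

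She can proceed in the ordinary way.

1. Subtract the unstimulated baseline and fit each curve for its EC50 and Hill slope, h.
2. Choose the ligand with the lower EC50.
3. Start at nine times that EC50. If the slope differs from one, use C = EC50 × 9^(1/h).
4. Confirm that this dose lies within the range where untransduced cells stay unstimulated.
5. Count viable cells through day five alongside starved and native IL-2-fed controls. Raise the dose if consumption between feeds limits growth.

The potent ligand is the appropriate choice.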